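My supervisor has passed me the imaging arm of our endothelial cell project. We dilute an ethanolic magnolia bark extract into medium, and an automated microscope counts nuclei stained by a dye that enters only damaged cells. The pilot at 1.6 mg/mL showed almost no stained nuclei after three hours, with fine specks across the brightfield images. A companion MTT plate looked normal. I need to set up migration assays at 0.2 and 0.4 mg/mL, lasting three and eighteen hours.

Those specks could be extract coming out of solution. If damaging constituents precipitated, the pilot may have exposed cells to less of them than my working doses will. Damage could peak four to eight times below the dose that looked fine. The evidence for this is sparse, comes from LDH leakage, and doesn't prove precipitation responsible, but my dye reports membrane failure too.

So I'll image a twofold series from 0.025 to 1.6 mg/mL at both times, diluting in ethanol first so every well gets equal solvent. With vehicle and fully permeabilized wells, I can convert stained fractions to damage: 100 × (treated − vehicle) / (permeabilized − vehicle). Starting at the bottom, I'll keep only doses below the first above 10%. An improvement further up won't count, and neither will good MTT, which can persist in leaky cells.

I'll also measure cell-free absorbance before and after a short, slow spin. A percentage loss growing with dose would indicate precipitation. Finally, I'll add extract to permeabilized cells to check that it doesn't hide the stain.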